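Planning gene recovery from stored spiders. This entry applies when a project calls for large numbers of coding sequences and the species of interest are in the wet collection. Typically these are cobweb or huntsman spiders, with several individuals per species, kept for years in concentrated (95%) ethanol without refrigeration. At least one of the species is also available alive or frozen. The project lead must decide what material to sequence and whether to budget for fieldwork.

Try RNA sequencing on a few stored spares before funding new collections. Screened extracts from such spiders deliver thousands of shared single-copy genes and around 90% of the conserved arachnid BUSCO set, a figure that may take in incomplete genes.

1. Put vouchers aside, because nothing is left of an extracted animal.
2. Choose expendable individuals across the storage ages and a fresh or frozen one of the same species. The control separates storage problems from bench problems.
3. Blot, grind whole over liquid nitrogen, and extract in 900 µl of TRIzol with 8 µl of glycogen to obtain total RNA.
4. Screen by capillary electrophoresis, since the high recovery applies to good extracts. Read the whole trace, as the natural 28S break in many arthropods upsets integrity scores. Note the pass rate to budget spares.
5. Sequence amplified cDNA, assemble it and discard prey and microbial transcripts. Compare complete BUSCOs and ortholog counts at one read depth, so that sequencing effort does not decide the result.
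6. Use DNA or new animals if only the control succeeds. If stored samples come near it, continue with the remaining spares.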